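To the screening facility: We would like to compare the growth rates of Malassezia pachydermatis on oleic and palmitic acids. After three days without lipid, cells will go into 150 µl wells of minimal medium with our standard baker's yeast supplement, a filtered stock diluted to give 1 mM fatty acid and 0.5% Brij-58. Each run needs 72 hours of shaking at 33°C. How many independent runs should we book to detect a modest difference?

Thank you for the details. A replicate calculation assumes that the assay responds to the treatments, and yours relies on a delivery recipe taken from another organism. If such a recipe doesn't suit the new species, every treatment can sit at baseline together. Repetition then gives only a more precise measurement of the baseline.

Both of your treatments depend on Brij-58. It serves Saccharomyces synthase mutants well, but starved M. pachydermatis fails to grow in it on either acid at 1 mM. The reason is unknown, and the failure is less fully documented than in M. furfur. Still, you risk spending weeks of reader time to conclude, wrongly, that neither acid is used.

Please switch to 1% Tergitol NP-40 (not Nonidet P-40), in which both acids support efficient growth and which doesn't feed the cells itself. Dissolve each acid at 10 mM in warm 10% Tergitol, filter, and dilute tenfold, rewarming the palmitic stock first.

We suggest booking three pilot runs with independently starved cultures, and sizing the full experiment from the variation between them. Give every supplement its own cell-free blank. On the first plate, include both detergents with and without palmitic acid to confirm how your strain behaves. Go on to the other runs once Tergitol alone stays clear and Tergitol with fatty acid gives a curve you can fit.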